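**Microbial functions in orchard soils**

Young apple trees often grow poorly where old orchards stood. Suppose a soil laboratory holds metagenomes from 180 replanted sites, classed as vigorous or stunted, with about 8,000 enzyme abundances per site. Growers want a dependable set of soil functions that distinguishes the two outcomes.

A dependable function should be selected repeatedly, so divide the sites into training and test sets ten times. The crucial choice is how to rank enzymes. Averaged Gini importance tends to preserve agreement between divisions, whereas SHAP may leave no common enzyme despite predicting just as well.

For each division, train 20 random forests, varying the seed and validation holdout, and average their normalized Gini scores. Retain enzymes above the knee of the descending curve, the point lying farthest beneath a line between its ends. Repeat with the retained enzymes for up to five rounds, noting median AUC and which enzymes appear ten times, at least eight times, or ever.

Treat the highest-scoring round as provisional. Sharply contrasting soils can be classified from very few enzymes, so useful ones may vanish without penalty. A very short list calls for examining earlier rounds.

Experience elsewhere is mixed, so count how often each metric reselects enzymes across the same divisions. Consistency alone does not establish biological truth, and the list needs confirmation in other orchards.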